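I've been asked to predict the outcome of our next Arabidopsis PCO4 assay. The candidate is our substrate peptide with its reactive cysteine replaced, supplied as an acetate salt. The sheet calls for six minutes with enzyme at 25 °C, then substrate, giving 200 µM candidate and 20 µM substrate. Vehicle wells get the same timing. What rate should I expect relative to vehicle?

Competition says lower, but that assumes the enzyme is unchanged by six minutes of holding something it can't turn over. If binding leaves a mark that outlasts the binder, the rate reflects that history as well as any blocking.

PCO4 can behave this way with unreactive mimics, probably by staying in a more active conformation once substrate displaces them. My vehicle wells never see the candidate, so they won't cancel it. I should be ready for a rate several times vehicle, even if this peptide is an inhibitor, and I could easily mislabel it an activator.

I'll rewrite the sheet. Candidate at 400 µM goes in with 40 µM substrate, to be combined with an equal volume of enzyme mix. Preincubation becomes a separate condition, and each order gets vehicle and unrelated-peptide wells. I'll quench every half minute for the first two minutes to catch the linear range, and judge inhibition from the wells that receive both peptides together.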